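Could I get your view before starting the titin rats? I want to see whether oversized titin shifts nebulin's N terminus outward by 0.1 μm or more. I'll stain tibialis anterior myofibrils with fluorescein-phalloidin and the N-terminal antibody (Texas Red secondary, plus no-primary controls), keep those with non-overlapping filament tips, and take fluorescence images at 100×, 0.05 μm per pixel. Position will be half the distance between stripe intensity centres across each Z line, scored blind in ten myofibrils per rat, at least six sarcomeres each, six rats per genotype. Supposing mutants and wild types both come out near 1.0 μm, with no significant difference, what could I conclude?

Let's follow nebulin's N terminus from the muscle to the number. It starts near the thin filament's free end, with the other end of the molecule anchored in the Z line. When we isolate myofibrils, soluble proteins wash away, but nebulin stays bound along actin. Oversized titin may change resting sarcomere length, but that slides the filaments past myosin while barely changing the distance from Z line to epitope.

Next we leave behind myofibrils with overlapping tips. Could we be discarding the very ones with longer filaments? To hide a 0.1 µm shift, we would need widely varying lengths within a muscle and strongly preferential rejection of the long ones in mutants. Overlap depends mostly on how far each myofibril was stretched, and a general shift would still appear in those we keep, so this is unlikely.

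Then the epitope becomes a fluorescent stripe. The antibodies add roughly 10–20 nm of positional spread, alike in both genotypes, and the microscope broadens the stripe to roughly 0.3 µm. Does that swallow our shift? We are locating centres, each sampled by about six pixels, which we can do to a few tens of nanometres. A 0.1 µm shift would move the pair from 2.0 to 2.2 µm apart, a full four pixels. Stripes could merge across the sarcomere's middle, but selecting separated tips protects us there, and the no-primary controls check for stray secondary binding.

Finally we reach six means per genotype. If the standard deviation among rats is roughly 0.03–0.05 µm, the 95% interval on the difference is about ±0.04–0.06 µm. Provided your actual interval excludes +0.1 µm, as is likely with closely matching means, we can conclude that oversized titin does not move nebulin's N terminus outward by that much in tibialis anterior. Smaller shifts remain possible, and thin filament length is a separate measurement, since actin can extend beyond nebulin.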